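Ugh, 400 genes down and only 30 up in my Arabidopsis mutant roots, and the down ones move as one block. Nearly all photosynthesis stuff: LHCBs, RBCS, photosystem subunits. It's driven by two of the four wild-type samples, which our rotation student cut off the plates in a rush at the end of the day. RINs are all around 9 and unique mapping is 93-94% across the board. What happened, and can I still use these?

Those two wild-type samples almost certainly picked up some shoot tissue. Photosynthesis transcripts are so abundant in green tissue that a stray cotyledon or a few hypocotyls can make hundreds of genes look lower in the mutant, without affecting RIN or mapping. Roots on lit plates can also green a little, but that's less likely unless those two plates got more light.

To check, plot normalized counts for RBCS1A and LHCB genes in each sample, alongside a shoot marker such as the guard cell gene FAMA. Shoot markers appearing only in those two would confirm it, although weak ones may go undetected. If the two clean wild types resemble the mutants, the block has nothing to do with genotype.

You can still use the experiment. I'd drop the two contaminated samples, report why, and rerun with the two clean wild types, accepting lower power. Then analyze all samples with a shoot score, such as mean log expression of the markers, as a covariate, and put most trust in hits found both ways. Just deleting the 400 genes would leave subtler contamination behind.

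If this is a central result, grow fresh replicates of both genotypes together. Cut a few millimeters below the root-hypocotyl junction, clear the shoots away before collecting roots, and screen the RNA by RBCS qPCR before making libraries.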